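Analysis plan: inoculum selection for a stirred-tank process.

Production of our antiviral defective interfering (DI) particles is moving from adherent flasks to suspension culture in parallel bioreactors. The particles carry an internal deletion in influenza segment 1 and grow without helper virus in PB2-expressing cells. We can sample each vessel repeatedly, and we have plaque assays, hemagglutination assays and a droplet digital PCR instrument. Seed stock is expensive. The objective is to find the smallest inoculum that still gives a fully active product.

We will choose the inoculum by measured interference, supported by DI RNA content and plaque titer together. Titers alone fall short because the cells provide PB2, making the DI segment dispensable. At very low multiplicity, particles lacking it probably multiply without co-infection to restore it. They count in both titer assays, so a normal-looking harvest can suppress virus over tenfold less well.

1. We will seed vessels at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell and harvest each at its own plaque titer peak, since activity then decays.
2. We will quantify RNA from released particles by reverse transcription and digital PCR, using a primer across the deletion junction and assays for segments 5 and 8.
3. We will calculate DI copies / [(segment 5 copies + segment 8 copies) / 2]. A falling ratio with agreeing references will suggest segment loss. Measurements will be replicated, since plaque and PCR assays can vary by up to about half.
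4. We will screen all segments for new deletions by RT-PCR. A clean gel will not establish that every particle carries the DI segment.
5. We will test interference in cells without PB2, including a challenge multiplicity of 0.01, because a heavy challenge can hide differences. Released virus will be counted by plaques on non-complementing cells, since hemagglutination also detects defective progeny.
6. We will select the smallest inoculum that retains full interference. Abundant RNA is insufficient, as the highest multiplicity can give plenty of RNA with lower titer and potency. We will repeat these checks after changing seed or scale.

The evidence is limited to one construct and producer line, and segment loss is inferred from bulk RNA. We will therefore treat 0.01 as a starting point and confirm our choice in independent runs. Assays in MDCK cells with trypsin also largely miss interferon-mediated protection.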